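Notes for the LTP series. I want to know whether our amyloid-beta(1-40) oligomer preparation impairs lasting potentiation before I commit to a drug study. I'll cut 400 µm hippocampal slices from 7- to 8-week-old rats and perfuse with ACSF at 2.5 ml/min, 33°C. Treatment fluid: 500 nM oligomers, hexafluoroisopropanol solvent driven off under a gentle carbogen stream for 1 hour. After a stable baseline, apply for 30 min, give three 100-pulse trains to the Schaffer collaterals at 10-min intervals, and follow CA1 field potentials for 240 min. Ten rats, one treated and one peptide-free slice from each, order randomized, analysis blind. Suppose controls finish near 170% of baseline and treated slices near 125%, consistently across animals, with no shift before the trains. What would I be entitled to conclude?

Hexafluoroisopropanol does more than dissolve peptide: it affects membranes and ion channels, so a residue could alter potentiation. However, it boils near 58°C, and an hour of gassing plus dilution should leave little. That residue would have to remove about two thirds of the potentiation while sparing baseline transmission, which is possible but unlikely.

Carbogen also maintains bicarbonate pH and oxygenation, and a gentle stream should evaporate little water. Its gas interface and the ACSF salts can encourage further aggregation, while the reservoir and tubing adsorb peptide. These effects make 500 nM a nominal dose and leave the active species uncertain, but would hardly create a false deficit. Slicing injury, warming, perfusion, repeated trains and four hours of rundown are shared by both slices, with order randomized.

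The supported conclusion is that this preparation impairs lasting CA1 potentiation, reducing it from about 70% to 25% above baseline, without detectably changing basal transmission. The peptide is the likeliest cause, and giving the peptide-free fluid the same solvent and gassing secures that attribution. The result does not identify a particular oligomer size or separate induction from maintenance, but it is a sound basis for the drug study.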